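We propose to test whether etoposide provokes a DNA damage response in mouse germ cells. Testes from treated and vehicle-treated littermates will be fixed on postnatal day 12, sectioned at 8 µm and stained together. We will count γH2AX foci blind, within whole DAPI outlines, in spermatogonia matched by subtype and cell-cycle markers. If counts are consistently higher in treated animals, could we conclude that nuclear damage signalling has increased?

Review: Counting by outline can mislead when a second structure hugs the nucleus and takes up the antibody, since its fluorescence is then attributed to chromatin. In adult testis, the spermatid acrosome may do this with anti-γH2AX. Support is limited and inconsistent across labs, so anyone scoring spermatids should check with an acrosome co-stain.

That error requires an acrosome. Spermatogonia have none, and at day 12 even the most advanced germ cells are still in meiotic prophase, so there are no spermatids nearby to supply one.

The proposed reading is therefore sound. Count over the whole nucleus as planned, treating each animal as a replicate. A consistent rise in matched cells would support increased nuclear damage signalling after etoposide.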